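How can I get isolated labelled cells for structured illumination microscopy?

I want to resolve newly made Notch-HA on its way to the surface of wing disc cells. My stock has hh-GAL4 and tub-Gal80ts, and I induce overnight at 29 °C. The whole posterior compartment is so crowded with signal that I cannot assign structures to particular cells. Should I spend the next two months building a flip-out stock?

Try cutting your induction to two hours first. Although that sounds too early to see anything, it can give single, well-separated positive cells with your existing stock. Search the posterior compartment at high magnification and focus down to the nuclei, because new Notch is still in surrounding endoplasmic reticulum puncta. Confirm this with Calnexin. Return sibling larvae to 18 °C and fix them hourly to follow its progress outward. The evidence is qualitative, so check your own discs, shortening the shift if cells touch and extending it if you find none.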